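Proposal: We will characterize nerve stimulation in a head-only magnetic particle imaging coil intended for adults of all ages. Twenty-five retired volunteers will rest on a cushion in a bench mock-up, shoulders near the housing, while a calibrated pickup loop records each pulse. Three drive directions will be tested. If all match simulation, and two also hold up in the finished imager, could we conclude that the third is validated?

Review: Many readers will ask about field calibration, but the pickup loop covers that.

My concern is that two directions would vouch for an untested third. Different field directions can excite different nerves, so a change in posture or population may barely move two thresholds while shifting the other considerably. Matching a simulation on the bench doesn't test that change.

Your cushion leaves depth unverified, the shoulders probably make errors run outward, and the volunteers are all older. I suspect the third threshold could be overestimated, especially if it involves the face, leaving younger patients with excessive drive fields. I can't establish the direction or size for your instrument.

The warning comes from asymmetric MRI head gradients. There, the face-stimulating left-right threshold can be a third or more lower in the scanner than on the bench, while the others fall much less. Position and age probably contribute, since it rises steeply with both.

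So please withhold that conclusion and measure the third direction in the finished imager. Recruit 20–30 adults across the intended ages, including young ones, verify depth by imaging with a head-mounted marker, and record where each sensation occurs. Test at deepest insertion and at 2 and 4 cm outward, which should show whether your coil shares this sensitivity.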